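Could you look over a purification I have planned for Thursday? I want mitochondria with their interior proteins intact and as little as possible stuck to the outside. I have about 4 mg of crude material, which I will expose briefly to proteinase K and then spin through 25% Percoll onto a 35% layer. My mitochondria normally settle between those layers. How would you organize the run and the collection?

A mitochondrion bands according to the combined density of itself and everything attached to it. Light membranes from other organelles may act as floats, so cutting their protein connections can send an intact mitochondrion deeper. Your normal collection could therefore miss the main population, and your gradient has no layer to catch it.

Add a 50% cushion. From the bottom, use 2 mL of 50%, 2 mL of 35% and 4 mL of 25% isotonic Percoll.

Wash out any protease inhibitors and keep half the material undigested. Treat the remainder for 10 minutes at room temperature, at a dose that spares intermembrane-space proteins. Stop on ice with 0.5 mM PMSF, wash, and run the halves side by side at about 42,000 g for an hour at 4 °C in a swinging-bucket rotor.

Look for the digested mitochondria at 35%/50%, but take both interfaces separately from each tube. Choose your fraction using mitochondrial and contaminant markers, and confirm integrity by protease protection.

This behavior is known from Acanthamoeba, and the float explanation remains untested. Your material may move less or not at all, which the undigested half will reveal.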